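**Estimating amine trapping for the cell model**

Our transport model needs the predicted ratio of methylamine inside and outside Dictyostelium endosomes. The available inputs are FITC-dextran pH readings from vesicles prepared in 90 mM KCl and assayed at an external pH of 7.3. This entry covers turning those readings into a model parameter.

These readings come from vesicles exposed to isolation buffer, where monovalent ions exceeding about 25 mM can cause clumping and proton loss.

1. Prepare fresh vesicles in low-salt buffer containing 210 mM sucrose and 20 mM HEPES, adjusted to pH 7.3 with Tris. Use it throughout, because ATP may not restore lost acidity.
2. Check pH and clumping against a parallel KCl preparation, since laboratories disagree about this effect.
3. Only then estimate accumulation as 10^(7.3 − internal pH), because reading 0.3 units too high halves the answer.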